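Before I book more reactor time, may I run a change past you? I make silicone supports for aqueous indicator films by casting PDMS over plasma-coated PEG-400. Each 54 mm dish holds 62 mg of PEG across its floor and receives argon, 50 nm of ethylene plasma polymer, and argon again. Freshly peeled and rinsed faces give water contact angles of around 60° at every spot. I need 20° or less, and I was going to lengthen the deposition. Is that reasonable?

Yes, a longer deposition is the right next move. Adjusting the plasma is usually wasted effort when the liquid is more than about 50 μm deep, because the skin then fails, probably for lack of support from the dish, and the face reads near 115°. Your 62 mg on 22.9 cm², at a density of 1.123 g/cm³, is about 24 μm. That is already in the 20–30 μm working range, and uniform, moderate wetting is what a thin coating would be expected to give.

Increase the ethylene step to deposit about 200 nm. Four times the present duration is a reasonable starting point, but confirm the thickness on a silicon chip placed beside the dish, since growth may not be exactly proportional to time. Keep the PEG loading, both argon treatments and the cure as they are.

Then peel, rinse and measure at several positions as usual. Expect droplets to spread widely or soak in. Apply your indicator films within the week, while the supports still wet strongly.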